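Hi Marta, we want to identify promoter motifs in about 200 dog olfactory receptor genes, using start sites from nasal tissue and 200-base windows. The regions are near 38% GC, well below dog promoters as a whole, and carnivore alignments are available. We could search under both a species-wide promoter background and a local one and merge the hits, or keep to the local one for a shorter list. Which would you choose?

The shorter list comes from letting a biased neighbourhood set the expected frequencies. Whatever shares the neighbourhood's bias is marked down, whether it is functional or not, and weak signals vanish before anyone can examine them.

For you that means short AT-rich sites. Homeodomain motifs are lost in just this way in the corresponding mouse promoters, and a species-wide promoter background restores them. The evidence comes from mouse alone, so in dog I can only suspect the same loss. It could leave you reporting a species difference that was really a software setting.

I'd merge. Keep the two searches identical apart from the background, and carry forward everything from either. Shorten the list afterwards with three tests, corrected for the number of motifs: enrichment relative to shuffles with the same dinucleotide content, more sites in the proximal window than in an equal one beside it, and higher conservation at sites than elsewhere in the promoter. If the local model is concealing a real AT-rich motif, it should turn up in the species-wide run and hold up under these tests.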